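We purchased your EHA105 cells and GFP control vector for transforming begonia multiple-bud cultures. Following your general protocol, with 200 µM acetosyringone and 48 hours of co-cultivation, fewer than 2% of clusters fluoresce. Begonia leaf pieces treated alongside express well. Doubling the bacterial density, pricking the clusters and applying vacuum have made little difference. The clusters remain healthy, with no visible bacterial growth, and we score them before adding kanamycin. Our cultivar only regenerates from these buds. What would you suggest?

I'd extend the co-cultivation first. The leaf result shows that the cells and vector work, and your clean, healthy clusters leave room to go longer. Impatiens bud clusters can need six or seven days, and begonia may too, though that needs testing.

Compare 2, 4, 6 and 8 days at about 22°C in the dark, using your original density with 200 µM acetosyringone. To hold back overgrowth, use barely damp filter paper without agar (about 40 µL of medium per 100 mm dish), watching for drying. Wash into 200 to 300 mg/L timentin, sooner if slime appears, and score GFP in all the buds 12 days after inoculation. Choose the shortest period giving near-maximal expression and healthy regrowth.

If expression stays low, the meristems may be shielded, so slice freshly subcultured clusters into 2 to 3 mm pieces before inoculating. After that, try another strain or particle bombardment. Buds often give chimeras, so remultiply positive ones under selection before rooting.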